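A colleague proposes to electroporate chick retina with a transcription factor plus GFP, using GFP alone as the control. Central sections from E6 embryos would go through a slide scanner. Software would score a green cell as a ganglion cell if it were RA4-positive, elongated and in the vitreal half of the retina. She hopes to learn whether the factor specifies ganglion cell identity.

The software would be measuring a mixture of neuronal precursors and young neurons, and its output should be named accordingly. In central retina at this age, RA4 marks cells with photoreceptor, bipolar, horizontal or amacrine markers, while missing most ganglion cell bodies. The shape and depth filters do not help, because amacrine and horizontal precursors travel vitreally too. A factor that merely promotes neuron production could thus seem to specify ganglion cells.

Collection by day also needs tightening. Central radial RA4 cells are present at Hamburger–Hamilton stage 29 and gone by stage 31, and both stages fall on E6. She should compare embryos of one stage at one retinal position.

I would keep the scanner and try scoring the fraction of GFP cells that express Islet1 without Prox1. That readout has not been validated, so she should look for AP2α overlap under both constructs and reject any such cells. Early cholinergic amacrine cells would still slip through, so she should add a choline acetyltransferase stain and have the software reject those as well.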